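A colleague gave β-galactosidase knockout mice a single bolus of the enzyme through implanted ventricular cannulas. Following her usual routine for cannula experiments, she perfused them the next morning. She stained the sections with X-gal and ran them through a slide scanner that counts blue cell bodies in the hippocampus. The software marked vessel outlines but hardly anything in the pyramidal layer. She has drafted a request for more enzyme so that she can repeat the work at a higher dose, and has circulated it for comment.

The repeat should keep the dose and move perfusion to 48 hours or later. Overnight seems ample because cerebrospinal fluid is replaced so quickly, but fluid turnover does not tell us when activity builds up inside neurons. That takes roughly two days, and a vascular pattern is expected beforehand even when delivery is working. Neither a cannula nor automated counting removes the wait. Her slides therefore cannot establish failure. Since the onset is only loosely known, she could add animals at 72 to 96 hours to cover slower arrival.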